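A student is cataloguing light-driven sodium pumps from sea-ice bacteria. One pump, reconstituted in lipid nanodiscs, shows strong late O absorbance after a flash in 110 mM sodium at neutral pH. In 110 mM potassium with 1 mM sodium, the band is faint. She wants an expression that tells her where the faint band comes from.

Measure a potassium-free baseline with the same 1 mM sodium, and subtract it. Use non-transported N-methyl-D-glucamine (NMG) to match ionic strength, keeping pH, protein and flash energy equal.

To see why, note that a difference signal sums over all excited molecules. When few bind either cation, their contributions are approximately additive:

S(K buffer) ≈ B + P.

Here B is the background, including residual sodium, and P is potassium's contribution. One measurement cannot determine two unknowns. Crediting sodium alone sets P to zero, yet the sodium pump KR2 weakly transports potassium near 100 mM. The baseline supplies a second equation, S(NMG buffer) ≈ B, so:

P ≈ S(K buffer) − S(NMG buffer).

Each contribution also equals an intermediate's concentration times the path length times its absorption coefficient difference from the dark state. An O state resembling the dark state, as proposed for sodium-free O, would cancel. Amplitude can thus change without transport changing, and S = 0 does not imply proton pumping.

Findings for KR2 vary between labs and may not transfer. Check that P grows with potassium at fixed sodium, then confirm transport by voltage clamp.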